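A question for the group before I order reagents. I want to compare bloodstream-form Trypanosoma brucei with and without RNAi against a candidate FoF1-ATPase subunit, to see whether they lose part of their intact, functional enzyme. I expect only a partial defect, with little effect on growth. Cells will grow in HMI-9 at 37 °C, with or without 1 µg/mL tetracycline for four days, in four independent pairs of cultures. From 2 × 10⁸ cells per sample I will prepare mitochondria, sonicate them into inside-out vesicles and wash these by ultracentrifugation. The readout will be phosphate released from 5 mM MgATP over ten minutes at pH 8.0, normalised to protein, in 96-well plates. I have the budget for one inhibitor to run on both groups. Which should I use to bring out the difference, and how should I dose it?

The inhibitor has to distinguish intact enzyme from whatever remains after knockdown. Losing a membrane or stalk subunit can leave F1 assembled and able to hydrolyse ATP. Washing should remove soluble F1, but incomplete complexes may stay on the vesicles. Azide would count these along with intact enzyme and could hide the defect. Oligomycin acts through Fo and inhibits hydrolysis only when F1 is coupled to it, so it measures the property of interest.

Other ATPases will release phosphate, but subtracting the inhibited rate removes their contribution. Inside-out vesicles expose the catalytic sites, so ATP transport is not limiting. Sonication may detach some F1, but paired preparations share that treatment, and little effect on growth makes wholesale differences in cell condition unlikely.

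Dosing is where a convincing result could be wrong. A submaximal dose is tempting because cells with less enzyme can become hypersensitive in a growth assay. That depends on spare capacity in living cells, whereas this assay measures turnover directly. Partial inhibition would shrink the signal and make it depend on inhibitor affinity and on partitioning into membranes. Even a nominally high dose assumes that both groups reach full inhibition. If the knockdown vesicles merely needed more oligomycin, that would be misread as less intact enzyme. Nothing stated shows such a shift, but a few extra wells would reveal it.

Use oligomycin at one saturating concentration in both groups, taking 10 µg/mL as a typical starting value, with about ten minutes of preincubation, equal vesicle protein and matched solvent. On the first pair, also run 30 µg/mL in both groups, and raise the common dose if inhibition increases. Compare the absolute oligomycin-sensitive rate per milligram, meaning vehicle minus inhibited, across the four pairs, since percentage inhibition also depends on background activity. Confidence is high in this choice, although a small defect may be hard to resolve with four pairs.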